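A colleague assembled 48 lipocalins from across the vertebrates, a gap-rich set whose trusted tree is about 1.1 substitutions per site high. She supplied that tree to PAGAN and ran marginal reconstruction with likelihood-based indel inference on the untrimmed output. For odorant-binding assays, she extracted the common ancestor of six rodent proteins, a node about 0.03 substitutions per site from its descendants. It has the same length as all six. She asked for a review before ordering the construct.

Her procedure suits her question, and she can place the order.

The point worth checking was where her ancestor sits. In divergent, indel-rich families with short internal and long terminal branches, giving PAGAN the correct guide tree can worsen the reconstructions closest to the root. Had she wanted the ancestor of all 48 proteins, that would have been a concern, and MAFFT L-INS-i, checked against PRANK with her tree, would have been the better starting point.

Her node, however, lies only 0.03 substitutions per site from the tips of a tree 1.1 high. It is far from the root, and its sequence is determined mainly by six very similar proteins that are easy to align with one another. At shallow nodes, a trusted guide tree generally helps PAGAN or changes little. The ancestor's ordinary length also gives no hint of spurious residues.

There is no reason to withhold the tree or switch aligners. She should report the site probabilities as usual and proceed to the binding assays.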